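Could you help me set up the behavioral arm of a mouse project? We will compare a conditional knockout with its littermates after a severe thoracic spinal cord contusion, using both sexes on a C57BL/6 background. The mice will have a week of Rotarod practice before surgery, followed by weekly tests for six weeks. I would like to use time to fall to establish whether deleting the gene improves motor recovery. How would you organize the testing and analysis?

Design the scoring so that you can tell whether each mouse tried. Among male Wistar rats with severe thoracic contusion, some trained animals do not grasp the rod afterwards, and their zeros look just like immediate falls. That may not carry over to mice or to longer training, so treat it as a risk to check in your first cohort.

1. Write the rules before surgery. Define an attempt as grasping the rod with the forepaws, set a retry allowance, such as two, and specify what evidence would change the main analysis.
2. Film all trials. Have someone blind to genotype enter grasp or no grasp in one column and latency in another. A mouse that grasps, tries and drops at once gets 0 s and always stays in.
3. Tabulate non-attempts by genotype and week. If nearly every mouse attempts, plain latency is enough.
4. In each test week, collect an open-field locomotor score (the Basso Mouse Scale replaces the rat BBB scale), body weight, pain signs and cage-lid grip. Failure to grasp does not itself prove unwillingness, since an animal might have too little trunk and hindlimb support.
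5. Compare non-graspers with mice that stay on. Refusal is likely if they perform well on a retry or match on all four measures. If they cluster at poor locomotor scores or high weights, removing them can bias the result.
6. Run the genotype comparison with and without non-attempt zeros, and say whether the conclusion changes. If a fraction p declines regardless of ability and genotype, zeros multiply each expected mean by (1 − p) and shrink the difference. If those mice are the most impaired, dropping them exaggerates recovery.
7. Choose the main result by your written rule. If the checks point to refusal, first try treating persistent non-attempts as missing. In every other case, lead with the analysis that includes their zeros.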